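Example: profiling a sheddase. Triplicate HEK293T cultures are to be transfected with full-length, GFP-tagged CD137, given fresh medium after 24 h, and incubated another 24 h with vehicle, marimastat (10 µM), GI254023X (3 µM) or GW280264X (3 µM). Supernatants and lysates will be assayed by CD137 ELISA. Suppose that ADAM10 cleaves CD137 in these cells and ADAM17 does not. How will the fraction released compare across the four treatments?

Let's follow a CD137 molecule. During the first day it reaches the surface, where ADAM10 may cut it. The medium change discards whatever has already been shed, so we start collecting afresh. The inhibitors reach the exposed catalytic sites within minutes, a trivial delay against 24 hours, and these micromolar doses should maintain substantial inhibition throughout.

What does our molecule meet next? With vehicle, ADAM10 is active and releases its ectodomain. Marimastat blocks metalloproteinases broadly, including ADAM10. GI254023X preferentially blocks ADAM10, and GW280264X blocks both ADAM10 and ADAM17. In all three, our molecule is more likely to remain with the cell until we lyse it.

Could the tag or overexpression send it out another way? A crowded membrane may lose some intact receptor in vesicles or from dying cells, and the ELISA would count that. To erase the pattern, however, this route would have to outweigh a full day of cleavage. We are given that ADAM10 cuts CD137 in these cells, and none of the treatments should damage membranes, so a modest shared background is more likely. Whether native receptor behaves identically in T cells is a separate question that doesn't alter this comparison.

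We therefore expect the released fraction, supernatant divided by supernatant plus lysate, to be highest with vehicle and reduced to roughly similar low levels by all three inhibitors, probably without reaching zero. Small differences may reflect potency, but GW280264X and marimastat should offer no substantial advantage over GI254023X, because blocking ADAM17 removes no additional cleavage.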